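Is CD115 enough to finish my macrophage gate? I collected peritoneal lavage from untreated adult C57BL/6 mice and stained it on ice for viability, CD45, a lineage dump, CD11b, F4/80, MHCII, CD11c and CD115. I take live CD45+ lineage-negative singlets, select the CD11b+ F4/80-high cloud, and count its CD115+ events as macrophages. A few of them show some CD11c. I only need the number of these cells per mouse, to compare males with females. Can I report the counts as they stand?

Yes, you can report them, and you should label them as F4/80-high resident macrophages.

CD115 becomes misleading in the F4/80-low MHCII+ compartment. There, cells with both CD115 and CD11c are a mixture of monocyte-derived macrophages and apparent conventional dendritic cells. Calling them all macrophages overstates one population at the expense of the other, and intracellular RELMα is needed to divide them.

You selected the F4/80-high cloud before looking at CD115, so that mixture is already outside your gate. Your cells are the large resident macrophages, and a little CD11c signal does not change their assignment. Adding RELMα would cost you a fixation step without improving the count. Only a few F4/80-high macrophages express it, so requiring it would discard most of the cells you want.

Go ahead with the usual calculation. Divide the gated events by all live singlet events, and multiply by the total live cell count of the lavage. Keep lavage volumes and gate placement consistent between the sexes, and compare the groups with one value per mouse.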